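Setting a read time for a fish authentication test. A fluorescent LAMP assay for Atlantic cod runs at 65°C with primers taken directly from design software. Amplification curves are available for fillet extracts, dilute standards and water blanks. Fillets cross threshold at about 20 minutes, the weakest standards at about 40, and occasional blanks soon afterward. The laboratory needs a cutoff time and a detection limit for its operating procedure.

Widen the gap between standards and blanks before fixing either number. With these primers, an early cutoff loses weak samples and a late one admits false positives.

Shortening F1c and B1c, the stem segments of FIP and BIP, often helps. Software typically makes them 20-22 nt with a Tm near 65°C, but 12-17 nt can be faster or cleaner.

Remove bases from the 5′ ends of both, leaving F2, B2 and all other primers alone. Make four pairs with stems near 17, 15-16, 14 and 12 nt, aiming for stem-only nearest-neighbor Tm values around 57, 52, 47 and 40°C. Check the complete oligos for dimers.

Incubate replicate positives and blanks with every pair for 90 minutes. Rank pairs by their worst blank, then take the fastest of the cleanest. If none is clean, change the target site.

Now establish the cutoff and detection limit, using about 20 negatives and a cod dilution series in fish extract. Whether trimming itself changes the detection limit is unsettled, so the old standards cannot supply that figure.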